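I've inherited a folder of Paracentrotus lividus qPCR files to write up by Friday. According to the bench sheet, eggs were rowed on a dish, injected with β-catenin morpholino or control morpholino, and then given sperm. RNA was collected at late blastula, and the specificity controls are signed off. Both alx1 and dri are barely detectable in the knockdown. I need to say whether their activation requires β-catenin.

Could timing mislead me? It could if the block had begun after fertilization, because morpholinos spare existing protein. In this species, about 20 minutes of β-catenin translation switches skeletogenic genes on at roughly control levels, even in embryos that end up animalized.

But the sperm went in last here, so the morpholino was already present when that burst would have started. The ordinary comparison stands. I'll normalize to the reference genes, calculate fold changes against the control morpholino, and report that activation of alx1 and dri requires β-catenin.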